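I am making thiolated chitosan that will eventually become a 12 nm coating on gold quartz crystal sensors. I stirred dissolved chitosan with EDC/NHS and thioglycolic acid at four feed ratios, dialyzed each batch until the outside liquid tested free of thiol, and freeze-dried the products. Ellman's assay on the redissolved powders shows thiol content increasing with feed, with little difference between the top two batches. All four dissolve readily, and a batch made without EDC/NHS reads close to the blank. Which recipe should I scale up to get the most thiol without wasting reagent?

Scale up the lower of your top two feed ratios, provided that replicates confirm they are equivalent.

The mention of gold is worth a moment's thought. When coupling is performed on a very thin chitosan layer already adsorbed to that metal, surplus small thiol seems able to dislodge the layer and bind the surface. A high sulfur reading may then signal lost coating, so film integrity has to decide the dose. You, however, coupled in solution and dialyzed away the free reagent. There was no film to dislodge and no metal to collect sulfur, so your assay can be read in the ordinary way.

Convert blank-corrected absorbance at 412 nm to thiol concentration with a fresh cysteine standard curve. Multiply by sample volume and any dilution factor, then divide by dry polymer mass to obtain micromoles per gram. Subtract the value for the batch without EDC/NHS, plot against feed ratio, and choose the start of the plateau. Store the product cold and dry, and assay it again before coating, since thiols oxidize.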